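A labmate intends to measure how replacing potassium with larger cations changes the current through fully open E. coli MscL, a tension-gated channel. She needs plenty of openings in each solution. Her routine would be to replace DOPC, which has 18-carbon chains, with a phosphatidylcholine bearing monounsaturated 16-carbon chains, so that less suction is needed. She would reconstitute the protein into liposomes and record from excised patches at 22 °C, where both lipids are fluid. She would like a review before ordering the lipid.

The usual approach is to favor the flattened, open channel with a thinner membrane, and its flaw appears when that reasoning is carried into nanodiscs, small bilayer patches belted by protein. There, E. coli MscL stays closed in DMPC and DOPC, while the longer, saturated DSPC gives flattened, partly expanded states. Someone seeking an expanded structure in discs would miss it by choosing the thinner lipid.

Her channels, however, will sit in fluid liposome membranes, with tension supplied through a patch pipette. In that setting, shorter lipids do make MscL easier to open. This holds whatever explains the behavior in discs, so her choice is sound. She can work as follows.

1. Dry the 16-carbon lipid to a film, remove residual solvent and rehydrate it to make liposomes.
2. Add detergent-solubilized channel at the laboratory's normal ratio for single-channel recording, then remove the detergent with Bio-Beads.
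3. Pellet the liposomes, dehydrate them on a slide and rehydrate them. Transfer a little to the recording bath and let blisters form for patching.
4. Make a gigaohm seal, excise the patch and hold it at a fixed voltage. Increase suction gradually until separate openings appear, recording pressure along with current.
5. Measure the step from the closed level to the fully open level at several voltages. Keep smaller, partial openings out of this measurement.
6. Plot current against voltage and take the slope as the conductance. Repeat on independent patches for each cation, keeping lipid, temperature and salt concentration constant and correcting for junction potentials.

Using one lipid throughout lets her attribute conductance differences to the solutions, and the lower opening threshold gives her events at gentler suction. She should order the shorter lipid and start recording as planned.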